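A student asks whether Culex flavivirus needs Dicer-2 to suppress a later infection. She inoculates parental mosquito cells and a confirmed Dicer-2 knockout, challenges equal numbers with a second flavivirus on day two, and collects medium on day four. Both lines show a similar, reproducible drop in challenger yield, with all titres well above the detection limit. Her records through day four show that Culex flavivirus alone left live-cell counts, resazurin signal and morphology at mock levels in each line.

**Question 1. When would a low yield from the knockout be misleading?**

It would mislead if losing RNA interference allowed the first virus to harm the cells. Sick cultures make little challenger, so they can imitate exclusion and hide the loss of its normal mechanism. Neither equal starting numbers nor agreement between challenge-only controls would reveal this.

**Question 2. Does that apply to her cultures?**

It does not. She followed each line with the first virus alone until collection, and cell number, metabolism and appearance all remained normal. She is comparing two healthy hosts and can take the titres at face value.

**Question 3. What should she calculate and conclude?**

Within each line, she should divide the challenge-only titre by the pre-infected titre and take log10. She should then compare these scores across independent repeats, reporting their uncertainty and her cell health records. Because suppression persists in a healthy knockout, she can conclude that it does not require Dicer-2 for this virus pair over these four days. A small contribution from the gene is still possible.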